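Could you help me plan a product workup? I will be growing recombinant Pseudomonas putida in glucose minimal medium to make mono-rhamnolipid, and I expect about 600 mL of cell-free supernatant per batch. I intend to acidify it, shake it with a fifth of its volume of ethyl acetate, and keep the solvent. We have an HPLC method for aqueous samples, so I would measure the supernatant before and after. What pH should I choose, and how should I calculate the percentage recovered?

Use pH 3, and calculate recovery from the rhamnolipid you measure in the clear solvent. Under these conditions nearly all of it leaves the water, yet roughly a third to three quarters fails to reach the solvent, depending on the conditions. Your before-and-after calculation would count all of that as recovered.

1. Save some cell-free supernatant for HPLC, and record the volume you will extract.
2. Adjust it to pH 3. A layer called an interphase will form between the liquids during extraction, and this pH gives less of it than pH 1, 6 or 8. You should still budget for losing a third or more.
3. Add 100 mL of ethyl acetate per 500 mL of supernatant. Shake for 30 minutes at 250 rpm and room temperature, then centrifuge.
4. Collect the clear solvent and the water separately, and measure both volumes. Much of the ethyl acetate dissolves in the water, so you cannot use the volume you added. Keep the interphase in its own tube.
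5. Run HPLC on the starting supernatant and both final phases. Multiply each concentration by its measured volume.
6. Calculate percent recovery as 100 × mass in clear solvent ÷ starting mass. Do this even if the boundary looks almost clean.
7. To locate the remainder, extract the interphase with acetonitrile and measure that too. If the three fractions total less than the starting mass, check your volumes and calibration.

Proteins and peptides in the interphase probably trap the product, although too little free solvent could also account for the loss. Finding rhamnolipid in that layer will not decide between these causes. If it is there, you can try re-extracting the layer or using more solvent, but neither is a proven remedy.

Run your first batch at pH 3, report the recovery in the clear solvent, and store the interphase until the mass is accounted for.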